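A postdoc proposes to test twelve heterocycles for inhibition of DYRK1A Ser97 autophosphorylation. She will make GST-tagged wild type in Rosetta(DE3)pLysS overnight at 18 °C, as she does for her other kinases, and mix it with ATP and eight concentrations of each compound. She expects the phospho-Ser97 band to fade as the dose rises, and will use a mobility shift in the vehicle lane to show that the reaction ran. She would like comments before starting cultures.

The protein needs to change. DYRK1A phosphorylates Ser97 during folding, and the purified wild type gains essentially no phosphate there with ATP, so even a good inhibitor would look inactive. Colder expression lowers the starting signal without restoring the reaction, and phosphatase treatment also fails. Her control would mislead her too, because the band can shift without any gain at Ser97.

Cold-expressed Y319E does gain p-Ser97, most likely because the acidic residue imitates a phosphotyrosine that has to come first. The revised protocol is as follows.

1. Clone Y319E with N-terminal GST and C-terminal Twin-Strep tags into a cold-shock vector. Keep Tyr321, since acidic replacements there cause aggregation.
2. Induce her usual strain with 1 mM IPTG for 24 hours at 6 °C to keep the initial p-Ser97 low.
3. Purify on Strep-Tactin, then on glutathione resin, and keep the kinase on the beads.
4. Suspend 0.5 pmol per reaction in 100 µl of 5 mM MOPS pH 7.2, 2.5 mM β-glycerophosphate, 5 mM MgCl₂, 1 mM EGTA, 0.4 mM EDTA and 2 mM TCEP.
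5. Working at 37 °C, incubate with compound in 1% DMSO for 30 minutes, with 0.1 mg/ml BSA for another 30, and with 100 µM ATP for two hours. Run vehicle and no-ATP controls alongside.
6. Elute in SDS-urea buffer, and blot for p-Ser97, phosphotyrosine and total kinase.
7. Convert the p-Ser97 signals to (compound − no ATP)/(vehicle − no ATP), and fit a four-parameter logistic curve.

She should also test hits on a peptide substrate. A conventional inhibitor can block serine, tyrosine and peptide phosphorylation, whereas a folding-selective one can spare the last two. Her potencies will be provisional, since the mutant can be two- to threefold less sensitive in peptide assays. She should go ahead with Y319E and confirm each hit on wild type, adding compound before cell-free translation.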